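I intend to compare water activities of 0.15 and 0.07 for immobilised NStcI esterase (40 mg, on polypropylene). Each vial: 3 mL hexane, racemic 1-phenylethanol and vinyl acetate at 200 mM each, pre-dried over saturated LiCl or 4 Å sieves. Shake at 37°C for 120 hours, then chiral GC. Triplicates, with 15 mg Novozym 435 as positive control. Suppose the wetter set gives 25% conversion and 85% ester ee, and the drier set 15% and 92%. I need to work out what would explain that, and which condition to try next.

The likeliest explanation is that drying makes the esterase slower but more selective. I'd next keep water activity at 0.07 and double the catalyst to 80 mg.

A little bound water gives an enzyme flexibility in hexane, so removing it can reduce turnover and hinder the disfavoured enantiomer most. Ester ee also falls as a resolution proceeds, so could lower conversion alone explain the gain? The enantiomeric ratio, E, corrects for this and is roughly 16 in the wetter set and 28 in the drier. With E unchanged at 16, stopping at 15% would give only about 87% ee. The gain is therefore real if the triplicates agree, and extra catalyst should bring roughly 25–30% conversion at about 90% ee.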